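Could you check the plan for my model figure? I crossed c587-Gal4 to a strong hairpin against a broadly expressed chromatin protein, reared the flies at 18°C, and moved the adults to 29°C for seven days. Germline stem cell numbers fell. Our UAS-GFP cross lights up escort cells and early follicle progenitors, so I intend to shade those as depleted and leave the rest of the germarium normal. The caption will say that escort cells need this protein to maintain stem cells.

The cap cells you plan to leave normal are the problem. RNAi driven by c587 can deplete them without visible GFP, even after rearing at 18°C. Faint Gal4 activity probably makes enough hairpin, and expression in larval precursors may contribute.

Redraw escort cells as strongly depleted, early follicle cells as depleted, and cap cells as reduced or undetectable. Leave germ cells normal, and label the terminal filament "presumed retained, unverified."

This prediction rests on limited qualitative evidence, so stain for your protein before the shift and on day seven, including an independent hairpin. Locate cap cells by PZ1444, position and shape. Divide their background-subtracted intensity by that of control cap cells, and do likewise for the other cell types. Use germ cells to check staining consistency.

If the cap cell signal drops, change the caption to say that depletion across these somatic populations causes stem cell loss. The defect could arise in cap cells, escort cells or both. An escort-specific claim needs another driver or a targeted rescue, validated by staining.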